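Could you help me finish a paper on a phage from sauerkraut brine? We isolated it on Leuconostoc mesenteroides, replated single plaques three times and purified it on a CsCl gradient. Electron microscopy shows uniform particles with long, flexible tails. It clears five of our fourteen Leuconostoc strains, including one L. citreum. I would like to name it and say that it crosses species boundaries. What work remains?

Your claim requires that the same phage grows in both species. Distinct phages with matching shapes can stay together through three pickings and a gradient, so each species might be lysed by a different one. Evidence for such persistence is slim, and an inflated host range is an inferred risk, but you can settle it directly.

1. Sequence nuclease-protected DNA from the batch you spotted. Assemble all clean reads de novo and count complete viral genomes, checking low-coverage contigs and leftover reads too. If one explains essentially all viral reads, skip steps 2 and 4.
2. With several genomes, make a specific PCR for each large terminase gene. Screen new single-plaque lysates, and include uninfected L. mesenteroides to detect a resident prophage. Propagate and resequence lysates with one marker. If none separates, describe co-occurring phages.
3. Plate dilutions on all five strains to confirm productive infection.
4. Use genome-specific quantitative PCR to learn which member rises above the inoculum in each strain, especially L. citreum.

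Meanwhile, write that a stock of one morphotype cleared five strains and may contain several phages.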